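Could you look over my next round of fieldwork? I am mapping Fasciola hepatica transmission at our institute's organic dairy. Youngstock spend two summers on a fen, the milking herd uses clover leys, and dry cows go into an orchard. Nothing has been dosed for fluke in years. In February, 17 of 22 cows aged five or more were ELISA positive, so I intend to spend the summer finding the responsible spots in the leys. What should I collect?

First establish whether the leys transmit at all. Without treatment, infection from the fen could leave even most of your older cows positive, because a few surviving flukes can sustain antibodies for years.

Reconstruct where every cohort has grazed. Before turnout, collect sera from heifers starting their second summer, first-lactation animals and your oldest cows, plus cow faeces for coproantigen and egg counts. Ask for numerical S/P% values and plot them by age. Low or moderate values that fall with age, with scarcely any eggs, favour leftover infection. Uniformly high values in old cows, with strong antigen results and several shedders, favour reinfection. This distinction comes from only a few herds, so check it directly.

Pick seronegative cows that will graze only the leys, and keep them out of the orchard when dry. Bleed them again at housing and test their faeces in late winter. Seroconversion would justify searching the leys and extending control to adults. If they stay negative while youngstock convert, concentrate on the fen, assess the orchard separately, and recheck after an unusually wet year.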